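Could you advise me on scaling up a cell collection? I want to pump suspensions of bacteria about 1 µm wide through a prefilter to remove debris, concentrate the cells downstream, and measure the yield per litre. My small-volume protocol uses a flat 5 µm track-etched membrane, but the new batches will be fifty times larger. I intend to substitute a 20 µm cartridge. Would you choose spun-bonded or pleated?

I would change the grade and order 35 µm pleated polypropylene. At 20 µm, both constructions lose between a third and a half of cultured Synechococcus, which is about the size of your cells, probably by trapping them within the fibrous material. A rating far above the cell diameter is therefore no assurance of a good yield. With that organism, a 35 µm pleated cartridge can return about nine cells in ten, much as your membrane does.

Whether your bacteria and your supplier's product will follow suit needs measuring. Count a suspension by flow cytometry, and pump a known volume through the entire apparatus, including the concentration step, at the intended flow. Use your real sample liquid and a full batch volume. Multiply concentration by volume at each end, and divide the cells recovered by the cells supplied. Do this two or three times, with your membrane as the reference.

If the cartridge falls clearly short, try a coarser grade, or another product, and recount. Scale up with the one that keeps pace with the membrane.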